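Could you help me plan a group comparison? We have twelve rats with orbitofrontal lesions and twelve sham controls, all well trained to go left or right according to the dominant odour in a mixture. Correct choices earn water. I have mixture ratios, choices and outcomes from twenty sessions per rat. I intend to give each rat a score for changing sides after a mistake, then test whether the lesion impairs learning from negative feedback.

Expert rats make a disproportionate share of their errors during spells when they ignore the stimulus and stay with one port. A score from all trials can therefore show repetition in a rat that switches when attentive, and a lesion that merely lengthens those spells could pass for a learning deficit.

Before scoring anyone, fit each rat with a hidden Markov model whose states each have their own logistic odour weight and bias (a GLM-HMM). Choose among one to four states on held-out sessions. Call a trial engaged when its posterior probability of being in a steep, accurate state exceeds 0.8.

Regress choice on odour, session bias, and seven lags each of rewarded and unrewarded choices, separately by state, preserving the original lags. Positive error weights that barely decay, or repetition growing over consecutive errors, indicate remaining contamination.

Compare groups on engaged error weights and, separately, on time disengaged. Since sorting can itself create apparent switching, also run simulated state-switching rats without history effects through the whole pipeline.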